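In HEK293T cells expressing the rat TRPV2 ion channel, prior heating greatly enlarges currents evoked by the cannabinoid C16 (Δ9-tetrahydrocannabiorcol), yet at 25 °C they remain far from a plateau after minutes, even at the 100 µM solubility limit. Brief room-temperature applications would therefore underestimate steady-state currents and could distort a concentration-response curve.

For C16, combine heat priming with recording at 42 °C. Warming alone only doubles the small unprimed currents, but the combination lets you estimate the half-maximal concentration (EC50). Warmth probably speeds the response, though whether through channel opening or compound delivery is unknown.

A workable whole-cell setup uses calcium-free solutions with 5 mM EGTA outside and 10 mM inside. Record one cell per coverslip, since heating can also reach its neighbors.

1. Hold at −70 mV without agonist, and prime with one ramp from 25 to about 60 °C at 5 °C/s.
2. Keep the solution at 42 °C. From a holding potential of 0 mV, ramp from −100 to +100 mV at 0.4 V/s every second.
3. Measure the baseline, since 42 °C itself can evoke current, notably in some mutants. Heat vehicle and untransfected controls identically.
4. Apply 10, 30, 60 and 100 µM C16, checking for a plateau at each.
5. Subtract the baseline and fit the Hill equation separately at −100 and +100 mV. Report an apparent EC50 for primed channels at 42 °C, or call it unresolved if the curve still rises steeply at 100 µM.

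Heating is unnecessary when an agonist already gives measurable, prompt plateaus at every concentration. A yes-or-no activation test needs no plateau once the response is clear.

Whether the slow rise extends to other lipophilic agonists, mouse or human TRPV2, mutants, native cells or chemically sensitized channels isn't established, so check before collecting a curve. In these cases, also confirm that priming enlarges the response before relying on it. Repeated heating reduces currents in at least one mutant.

In a few cells at 25 °C, primed as you intend, apply a low and the highest concentration for two to three minutes each, with a vehicle control. If both responses are measurable and plateau within your planned application time, stay at room temperature. If either is too small or keeps rising, repeat at 42 °C, and adopt that temperature if measurable currents plateau on a stable baseline. If they still rise, check compound delivery and report fixed-time responses instead of a steady-state EC50.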